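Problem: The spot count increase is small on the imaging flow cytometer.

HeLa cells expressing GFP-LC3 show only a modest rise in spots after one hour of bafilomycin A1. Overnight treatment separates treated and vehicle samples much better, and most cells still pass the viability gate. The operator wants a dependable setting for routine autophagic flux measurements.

Reporting the overnight increase could count drug-induced aggregates or other labeled membranes as flux, since viable cells can contain both. To fix the timing, run a drug and vehicle time course in parental cells and autophagy-null FIP200 knockouts expressing the same reporter. Subtract each line's vehicle mean. Your earliest usable time is when lysosomes are impaired and parental spots reliably increase. Your cutoff is when the knockout starts responding. Work between them, accepting smaller separation and an unfinished block. If there is no gap, try another dose or inhibitor.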